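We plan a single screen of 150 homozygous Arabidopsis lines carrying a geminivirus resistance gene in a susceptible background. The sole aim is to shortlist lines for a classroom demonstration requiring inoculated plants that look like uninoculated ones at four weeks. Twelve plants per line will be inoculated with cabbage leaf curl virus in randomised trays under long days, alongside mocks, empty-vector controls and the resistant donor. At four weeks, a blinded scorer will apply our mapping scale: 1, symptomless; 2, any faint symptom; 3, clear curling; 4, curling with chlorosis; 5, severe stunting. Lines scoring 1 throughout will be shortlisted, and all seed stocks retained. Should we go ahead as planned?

The requirement is that inoculated plants look like uninoculated ones at four weeks, so the screen should be judged on whether it finds lines with that appearance. A symptomless plant may still contain plenty of virus, which would matter for a claim about resistance to replication. For this demonstration, a tolerant line serves equally well. Likewise, the scale is ordinal and lumps all faint symptoms together, but no averaging or ranking is needed. The only boundary used, between no symptom and any symptom, is the one the demonstration depends on.

A susceptible line could pass because its plants escaped inoculation. The empty-vector controls reveal how often that happens, and randomisation spreads uneven inoculation and tray conditions across lines. Even if only half of inoculations succeeded, twelve independent escapes would occur about once in 4,000 susceptible lines, or roughly 0.04 times in a screen of 150. A wholesale failure would be obvious from healthy empty-vector plants.

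Inoculated plants also experience handling, and the lines may differ through insertion effects. Long days add bolting and some leaf ageing, which could be mistaken for faint disease. The mocks and resistant donor show what these backgrounds look like, and blinding prevents expectation from deciding borderline calls. Any remaining confusion would mostly reject a usable line, since an odd-looking plant scores above 1.

That leaves the strictness of the rule. A good line could be lost through a single blemished plant, but the aim is to obtain some dependable lines, and there is no need to recover them all. Because every seed stock is retained and the scores identify near misses, even an empty shortlist would be recoverable.

The risk of shortlisting an unsuitable line is small, and the cost of missing a suitable one is slight. The screen should go ahead as planned.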